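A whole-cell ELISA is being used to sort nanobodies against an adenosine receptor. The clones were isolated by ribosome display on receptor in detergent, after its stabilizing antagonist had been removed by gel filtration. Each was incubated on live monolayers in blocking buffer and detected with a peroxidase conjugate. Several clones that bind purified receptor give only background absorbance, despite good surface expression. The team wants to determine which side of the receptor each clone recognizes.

Absorbance reflects nanobody retained after washing. Before washing, the fraction of accessible receptor bound is N/(N + K), where N is the nanobody concentration and K its dissociation constant.

A clone that contacts both receptor and drug has two constants, K_empty and K_loaded. If a fraction f of receptors carries drug, binding is approximately:

f × N/(N + K_loaded) + (1 − f) × N/(N + K_empty).

In blocking buffer, f is zero. A large K_empty then gives the same blank as an intracellular epitope. Such clones might be selected through residual drug or a conformation favored in detergent, although neither explanation is established.

To reveal them, push f toward one. Since f = L/(L + Kd), a ligand concentration L of 100 times its Kd gives about 99%. Maintain this through every incubation and wash. Because K_loaded depends on the particular drug, test each clone at 250 nM with vehicle, the exact stabilizing antagonist, an agonist, and two dissimilar antagonists.

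Signal above drug-matched, receptor-negative monolayers in any condition indicates extracellular binding. Uniformly blank clones need permeabilized testing before assignment.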